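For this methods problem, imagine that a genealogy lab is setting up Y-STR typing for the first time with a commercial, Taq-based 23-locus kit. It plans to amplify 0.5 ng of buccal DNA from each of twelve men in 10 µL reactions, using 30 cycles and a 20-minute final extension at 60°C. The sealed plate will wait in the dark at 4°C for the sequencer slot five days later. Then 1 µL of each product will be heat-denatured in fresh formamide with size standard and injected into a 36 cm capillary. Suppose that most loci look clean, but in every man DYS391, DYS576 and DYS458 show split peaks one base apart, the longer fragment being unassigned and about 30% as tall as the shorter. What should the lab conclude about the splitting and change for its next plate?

Peaks one base apart usually suggest incomplete adenylation, for which the remedy is a longer final extension. However, kit ladders represent the fully adenylated product, so incomplete adenylation would leave the shorter peak unassigned. Your unassigned peak is the longer one. Provided the ladder is calling correctly, the normal product has apparently gained a base. The modest 0.5 ng input and 20-minute extension also argue against unfinished adenylation.

Could these be real variants or stutter? Twelve men would hardly share the same minor extra allele at three single-copy loci, and ordinary stutter at these loci falls four bases away. Poor formamide or a failing capillary should affect peaks more widely, including the size standard. Spectral pull-up would track peaks in another dye rather than sit one base beyond each man's allele.

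That leaves the five days at 4°C. Darkness protects the dyes and sealing prevents evaporation, but neither stops Taq, which survives cycling and remains mixed with magnesium and nucleotides. Refrigeration only slows it, so it could add a second untemplated base over several days. Such addition depends on the sequence at the fragment's end, which would explain why the same three loci are affected in everyone.

I would therefore read the shorter peaks as the true alleles and the longer ones as probable extra nucleotide addition during storage. I am confident that they are artifacts, and fairly confident of the cause, although you have no fresh injection for comparison.

For the next plate, keep the cycling unchanged and amplify within a day of the sequencer slot, or freeze the products promptly at −20°C if they must wait. As a check, hold aliquots of a few reactions at 4°C for five days and inject them beside frozen aliquots. I expect the extra peaks to be prominent only in the refrigerated ones.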